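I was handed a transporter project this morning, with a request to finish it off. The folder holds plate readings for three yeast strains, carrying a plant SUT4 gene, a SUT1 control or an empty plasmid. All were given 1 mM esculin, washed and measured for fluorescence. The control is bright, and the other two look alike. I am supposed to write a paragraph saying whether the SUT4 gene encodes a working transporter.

Can I write "inactive"? The bright control only tells me that the recipe suits a high-affinity protein. If mine has a Km of, say, 8 mM, then S/(Km + S) puts it at a ninth of full speed. With a modest maximum rate, it could be perfectly healthy and still match the empty plasmid.

So I need more substrate before I write anything. I will make 8 mM esculin in 25 mM phosphate at pH 5, make sure it stays dissolved, and shake the cells in it for an hour at 30 °C. Then I will wash twice and compare fluorescence per OD600.

I shouldn't treat eight as a magic number, since it comes from one potato protein and other labs have had mixed success. I'll run 1, 2 and 4 mM too, with empty-plasmid cells at every level because background may climb.

If a signal appears, I want 20 mM sucrose to cut it noticeably more than glucose or sorbitol does. If none appears, the protein might reject esculin or never reach the plasma membrane, and I will ask for radiolabelled sucrose before giving a verdict.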